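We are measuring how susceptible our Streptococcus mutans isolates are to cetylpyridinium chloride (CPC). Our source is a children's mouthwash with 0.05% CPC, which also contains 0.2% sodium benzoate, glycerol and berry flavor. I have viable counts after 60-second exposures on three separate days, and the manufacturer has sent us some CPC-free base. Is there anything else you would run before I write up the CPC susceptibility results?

Most people would test the base, see no killing and assign everything to CPC. That control cannot show whether the base suppresses CPC, and benzoate can do just that. Your isolates may look much less susceptible than they are.

Millimolar concentration is 10,000 times percent (w/v) divided by molecular weight, so you have about 14 mM benzoate against 1.5 mM CPC.

Set up four treatments: mouthwash, base, 0.05% CPC alone, and 0.05% CPC with 0.2% sodium benzoate. The last two matter most. Give all four the same pH, organic load and 60 seconds, followed by a validated neutralizer. Express killing as log10(control CFU / treated CFU), processing the controls identically.

A drop with benzoate that exceeds replicate variation shows antagonism. Should both CPC solutions leave no colonies, retry with briefer contact. If the mixture fails to match the mouthwash, investigate the remaining ingredients and the actual CPC level.

Base your susceptibility claims on CPC alone. The benzoate effect rests on a little virus work, so let your own comparison establish whether it holds for streptococci.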